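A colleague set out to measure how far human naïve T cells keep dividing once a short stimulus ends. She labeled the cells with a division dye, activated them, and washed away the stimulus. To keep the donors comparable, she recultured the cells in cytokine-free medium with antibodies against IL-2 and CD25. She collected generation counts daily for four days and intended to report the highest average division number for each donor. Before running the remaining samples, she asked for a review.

Most people would start with blockade alone, as she did, because endogenous IL-2 varies with donor and density. Unfortunately, the deprived cells die, so the estimate is weakest just when the plateau should appear.

She should repeat the experiment with 31.6 U/mL IL-2 added to 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. That is more IL-2 than the antibodies neutralize, but under CD25 blockade it keeps cells alive with little effect on how long they divide.

For each day, she should divide the absolute live count in generation i by 2^i to obtain C_i. Comparing ΣC_i with the washout count, corrected the same way, tracks survival. The largest daily Σ(i × C_i)/ΣC_i gives her answer.

Her original condition becomes a control, alongside plain medium. Since the recipe rests on a single laboratory's work, she should confirm that supplementation retains more late cohorts while Myc decline and adequately sampled means match blockade alone. If the means rise, she should use less IL-2. The supplemented wells alone cannot establish survival differences between donors.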